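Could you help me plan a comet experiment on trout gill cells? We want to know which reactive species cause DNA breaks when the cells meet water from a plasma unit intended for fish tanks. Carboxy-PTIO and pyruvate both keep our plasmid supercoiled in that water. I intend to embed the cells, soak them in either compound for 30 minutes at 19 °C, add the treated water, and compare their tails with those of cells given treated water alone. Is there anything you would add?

That comparison could wrongly clear nitric oxide, because a compound that protects plasmid may itself break DNA in living cells. In lymphocytes, carboxy-PTIO alone can give roughly 60% visually scored comet damage, which plasma leaves unchanged. The evidence is narrow, and it appears harmless or protective in some other cells and assays, so find out what your gill cells do.

First, give unexposed, embedded cells each scavenger and its solvent at the planned concentration for 30 minutes at 19 °C. Include buffer and a positive control. If damage exceeds buffer beyond replicate scatter, reduce the dose or time and confirm that plasmid is still protected. Replace any compound that cannot meet both conditions.

Next, run scavenger and vehicle at zero and several exposure times, below saturation, in at least three independent experiments. Plot the raw scores. Only with low, similar baselines should you calculate protection as one minus the ratio of the rise with scavenger to the rise with vehicle. Confirm any attribution with an unrelated scavenger. Without a clean scavenger-only control, report that species' role as undetermined.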